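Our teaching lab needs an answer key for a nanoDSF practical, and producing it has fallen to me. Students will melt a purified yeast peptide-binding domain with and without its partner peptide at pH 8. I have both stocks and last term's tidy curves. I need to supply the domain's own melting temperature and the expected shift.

Tidy curves could still hide stray zinc, which can bind an ordinary protein's surface and raise its Tm. Only a comparison will tell me whether ours is affected. I will keep half untreated and give protein, buffer and peptide separate one-hour treatments with buffer-equilibrated Chelex at about 50 mg/mL. After removing the resin and rechecking pH and concentration, I will melt both sets in triplicate. A drop beyond scatter calls for confirmation with EDTA and metal add-back. The key will give the treated baseline and shift, and label untreated values "as purified".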